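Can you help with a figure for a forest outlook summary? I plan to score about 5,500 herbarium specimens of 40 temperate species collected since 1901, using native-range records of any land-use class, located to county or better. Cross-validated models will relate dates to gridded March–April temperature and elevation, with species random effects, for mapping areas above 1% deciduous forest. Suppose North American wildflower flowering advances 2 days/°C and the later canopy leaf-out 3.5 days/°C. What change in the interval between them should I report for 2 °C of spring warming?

Your specimens include non-forest sites, while the map describes forests. Open or urban sites can be warmer than the grid suggests, but a steady offset mainly shifts dates, with little effect on days per degree, and any shift shared by both groups cancels from the interval. To erase the contrast, land use would have to distort one group's slope relative to the other by 1.5 days/°C, which nothing here suggests.

With 2 °C of warming, flowering advances 4 days and leaf-out advances 7. Report that the interval between wildflower flowering and canopy leaf-out shortens by about 3 days, with an uncertainty range calculated from the difference between the fitted slopes.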